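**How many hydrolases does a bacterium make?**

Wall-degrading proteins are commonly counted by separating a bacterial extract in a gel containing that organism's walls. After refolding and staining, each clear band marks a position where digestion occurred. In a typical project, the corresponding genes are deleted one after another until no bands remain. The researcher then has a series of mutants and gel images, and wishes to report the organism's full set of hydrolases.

Declaring the set complete would overlook enzymes that cut walls without dissolving them. To seek these, embed autoclaved cells of a less cross-linked mutant from the same background, such as *Enterococcus faecalis* without its class A penicillin-binding proteins. Fewer cuts should then produce clearing, whereas another strain's walls may resist digestion. Always test the cells both with and without acid stripping, because wall polymers are essential to some hydrolases and obstruct others. The benefit is documented for just one enzyme, so verify it against similarly autoclaved parental cells, and treat blank lanes as inconclusive.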